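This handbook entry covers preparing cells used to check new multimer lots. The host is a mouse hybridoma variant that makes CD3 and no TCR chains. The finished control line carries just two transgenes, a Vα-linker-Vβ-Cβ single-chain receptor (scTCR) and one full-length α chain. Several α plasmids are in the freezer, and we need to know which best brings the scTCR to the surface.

Testing an scTCR with a lone α overstates pairing when the result is meant to predict cells in which β chains or a separate Cα compete. The finished line here contains neither. The simple test matches the cells we will use, so run it as usual.

1. Transfect the host with the scTCR and each α in turn, keeping DNA amounts equal so that the comparison is fair.
2. Include untransfected cells and the scTCR alone, because these show background staining and any expression that does not need α.
3. Stain live cells for the scTCR's Vβ and, separately, with a trusted lot of cognate multimer. The first shows surface expression, and the second shows that the displayed receptor binds.
4. Include an irrelevant multimer, since a control line must stain specifically.
5. Repeat the transfections and choose the α giving bright, consistent binding, because a single result may reflect delivery efficiency.
6. Establish the stable line, recheck its staining and freeze early aliquots, so that later lots are tested on comparable cells.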